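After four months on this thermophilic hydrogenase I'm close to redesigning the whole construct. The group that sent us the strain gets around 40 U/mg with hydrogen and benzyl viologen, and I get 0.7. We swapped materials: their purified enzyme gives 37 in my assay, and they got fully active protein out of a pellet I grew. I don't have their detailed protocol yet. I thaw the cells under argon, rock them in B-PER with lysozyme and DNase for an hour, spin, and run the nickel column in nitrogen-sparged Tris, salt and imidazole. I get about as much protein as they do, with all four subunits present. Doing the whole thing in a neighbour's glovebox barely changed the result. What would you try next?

I would drop the B-PER and sonicate, and leave the construct alone. Your swaps show that the assay works and that your cells can yield active enzyme, so the loss lies between thawing and elution. The glovebox result makes air leaks unlikely. That leaves the hour in B-PER, which can leave a multisubunit hydrogenase purifiable but nearly inactive. Whether detergent, oxidation or flavin loss does the damage is unclear, so change the buffer too.

Split one pellet. Treat half as usual, and resuspend the rest in nitrogen-saturated 50 mM Tris pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase. Sonicate on ice under argon, with no need for the glovebox, at about 20% amplitude, 5 seconds on and 5 off. Allow 20 minutes of pulses for 50 mL, or try 3 to 5 for 10 mL, stopping when protein release plateaus. A French press should also do. Run the column in the same buffer without FMN.

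Assay both cleared lysates immediately, then the flow-through and eluate, tracking total units and U/mg. Alongside this, incubate some of their purified enzyme for an hour in your lysis mixture and in plain buffer, both anoxic. If only the lysis mixture kills it, you have your answer in an afternoon. Lysozyme with freeze-thaw cycles is a reasonable substitute if you cannot keep mechanical lysis anoxic.

The next suspect is the lack of a stronger reductant. Sparged buffers and an undegassed bottle of B-PER can carry oxygen even into a glovebox. Some [FeFe]-hydrogenases seem to lose activity faster without dithionite, though yours may not need it. Add 1 to 2 mM fresh dithionite to a parallel prep, with resazurin as an indicator, and check that your nickel resin tolerates it.

If the lysate is active and the units vanish on the column, test their enzyme in your elution buffer, shorten the contact time and desalt immediately. Should that fail, try anion exchange. If both lysates are poor, try warming a sample under hydrogen for 15 to 30 minutes near the growth temperature, in case their procedure includes a heat or activation step.

Ask them today just how they break the cells, what is in their buffers and what activity they see in crude extract. That last number tells you whether your lysis has worked before you run another column.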